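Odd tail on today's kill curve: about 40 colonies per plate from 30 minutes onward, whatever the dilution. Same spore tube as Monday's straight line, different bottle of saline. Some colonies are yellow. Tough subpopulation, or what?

My bet is contaminated saline. Real survivors, however tough, should fall tenfold with each tenfold dilution. A constant 40 colonies means they come from something added equally to every plate, and the new bottle is the obvious candidate. The yellow colonies point the same way, assuming your strain isn't normally pigmented. The background was probably there at the early times too, hidden among the real survivors. If you spread 100 µL, it amounts to about 400 CFU/mL, which would leave the bottle looking perfectly clear.

To check, spread 100 µL of the suspect saline on two or three plates, do the same with Monday's bottle or a fresh sterile one, and incubate them beside unopened plates from today's batch. Growth from the suspect saline alone settles it. Growth on the unopened plates means the agar was contaminated, so pour a new batch. If both salines give colonies and the unopened plates stay clean, replace the tips and spreaders, along with any dipping ethanol, which can harbour spores. Give the controls as long as today's plates had, plus an extra day if they look blank.

For a clue today, look at a yellow colony under phase contrast or Gram stain it. Cocci would confirm a contaminant straight away, though rods wouldn't rule one out. Check a pale colony too, since there may be more than one organism.

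Then repeat the curve with freshly autoclaved saline in single-use aliquots, plating a diluent blank at the start and end. The spore tube is probably fine, but streak it for purity, particularly if today's saline or a used tip went into it. Don't subtract 40 or count only the pale colonies to rescue this run, although early plates with counts well above background will give a rough comparison with Monday's slope. I'd only revisit a resistant fraction or clumping if the tail returns with clean blanks, dilutes properly and looks like your strain.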